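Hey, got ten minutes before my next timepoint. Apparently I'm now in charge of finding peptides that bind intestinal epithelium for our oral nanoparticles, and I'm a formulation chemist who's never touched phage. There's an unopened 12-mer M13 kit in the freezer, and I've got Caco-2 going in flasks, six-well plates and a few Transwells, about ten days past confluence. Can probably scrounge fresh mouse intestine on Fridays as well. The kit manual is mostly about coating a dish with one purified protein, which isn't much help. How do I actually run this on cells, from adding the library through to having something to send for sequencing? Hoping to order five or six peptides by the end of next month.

I'd do three rounds on your six-well Caco-2, sequence individual plaques, and save the mouse intestine for checking hits. Allow two to three weeks. Today, streak the kit's E. coli host on the recommended plates and keep feeding the cells. Practice titering this week while they mature.

For each round, block with 1% BSA in HBSS containing calcium and magnesium. Incubate about 10^11 pfu in 1 mL of that buffer in a cell-free, medium-treated, blocked well for an hour to remove plastic and serum binders. Transfer the liquid to washed Caco-2 and rock for an hour at 4 °C. Wash gently six times without detergent, increasing to ten in later rounds. Elute with 1 mL of 0.2 M glycine-HCl, pH 2.2, for up to ten minutes, then neutralize the eluate with 150 µL of 1 M Tris, pH 9.1.

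From there the manual applies: titer, amplify for about 4.5 hours, PEG-precipitate, and titer again to set the next input. Output divided by input should rise over the rounds. Use filter tips, because stray wild-type phage can take over. After round three, plate the unamplified eluate on IPTG/X-gal, grow up 30 to 40 isolated plaques (blue ones, if your kit carries lacZ), and send their DNA for Sanger sequencing with the kit's primer.

If your particles need to enter cells, pan at 37 °C, discard the acid wash and recover phage by lysing the cells. If they need to cross, use three-week Transwells with good TEER and collect from the lower chamber.

Before ordering, check repeated sequences in SAROTUP for known plastic binders and fast growers. Compare the remaining clones against a random library clone by titering recovery from Caco-2, empty wells and rinsed mouse intestine, which adds the mucus Caco-2 largely lacks. Order the best five plus a scrambled control, with a free N-terminus and your linker and conjugation handle at the C-terminus, matching their orientation on the phage.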